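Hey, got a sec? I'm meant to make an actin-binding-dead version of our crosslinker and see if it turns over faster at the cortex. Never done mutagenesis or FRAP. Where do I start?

Start with a published binding-dead mutation in your crosslinker or a close homologue, and check that tagged wild type reaches the cortex.

1. Make the mutation with a kit such as Q5, using NEBaseChanger for primers, and sequence the whole plasmid.
2. Confirm lost binding by F-actin co-sedimentation, even for a published mutant. Check by co-immunoprecipitation that it still binds any known cortical partners, since losing those could also speed turnover.
3. Express both versions at low, matched levels, ideally without endogenous protein, which can dimerise with your mutant.
4. Book confocal training and practise on wild type. Take ten prebleach frames, bleach a 2 µm cortical patch, and image every 0.5 seconds for two minutes, adjusting to capture the rise and plateau.
5. Correct for background and fading, then compare half-times and mobile fractions in about 15 cells per construct on each of three days.

If the mutant leaves the cortex entirely, you'll mostly measure diffusion, so make a weaker-binding version alongside it.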